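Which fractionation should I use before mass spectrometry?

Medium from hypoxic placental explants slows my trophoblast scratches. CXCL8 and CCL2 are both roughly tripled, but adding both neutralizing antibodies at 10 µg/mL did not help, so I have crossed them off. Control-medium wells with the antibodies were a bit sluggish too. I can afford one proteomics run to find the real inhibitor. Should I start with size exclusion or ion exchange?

**Best answer:** Hold off, because you haven't excluded those chemokines. Trophoblasts seem to need some of each, and your sluggish controls suggest that you swapped too much signal for too little.

Repeat the scratches, halving each antibody stepwise from 10 to below 0.1 µg/mL, alone and paired, in both media with IgG-matched isotypes. Look for a dose that restores closure to the control isotype level while sparing control wells. Evidence for this window is thin, so also check whether recombinant chemokines slow cells in control medium. Fractionate if a deficit persists throughout the series.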